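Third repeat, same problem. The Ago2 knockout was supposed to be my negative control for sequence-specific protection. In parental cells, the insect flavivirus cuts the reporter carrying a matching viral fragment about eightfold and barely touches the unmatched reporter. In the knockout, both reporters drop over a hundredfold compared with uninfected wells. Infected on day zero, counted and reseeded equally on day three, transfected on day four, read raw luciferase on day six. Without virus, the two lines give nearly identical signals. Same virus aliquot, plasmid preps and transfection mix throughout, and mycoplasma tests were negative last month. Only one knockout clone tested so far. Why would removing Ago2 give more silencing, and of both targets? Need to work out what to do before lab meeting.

This probably isn't silencing. Without Ago2, the virus likely replicates unchecked, leaving cells dying, poorly transfectable or translationally suppressed, which lowers both reporters. Equal reseeding on day three wouldn't catch damage developing afterwards, and neither would your virus-free controls.

Before lab meeting, compare viable counts (as a percentage of each line's mock) and viral RNA per cell in both lines on day six, or assay total protein in leftover lysates. Also calculate matched/unmatched ratios from your existing data, relative to uninfected wells. A knockout ratio near one fits loss of specific silencing, but damage or signals near background could also hide a difference, so present Ago2's role as unresolved for now.

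Next time, cotransfect an untargeted second luciferase, and lower the dose or shorten the infection until knockouts stay as healthy as parental cells through readout. Confirm with another clone or Ago2 rescue. If infection remains too damaging, use matching dsRNA without virus to verify the silencing defect.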